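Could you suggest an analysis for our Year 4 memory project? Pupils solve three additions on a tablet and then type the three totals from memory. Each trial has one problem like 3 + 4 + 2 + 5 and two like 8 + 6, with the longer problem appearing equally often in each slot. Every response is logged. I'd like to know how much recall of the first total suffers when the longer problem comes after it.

Your briefly held first totals all come from long problems, because each trial contains exactly one. Children recall multi-step answers worse, even though that calculation adds nothing to their wait. This handicap can cancel the forgetting you want to measure, and rotating slots cannot remove it.

Add trials covering all eight short and long combinations. Compare first totals across later workloads only when their own problems match in length. In a logistic model allowing for pupil and session, estimate own length and the number of later long problems separately. The latter measures forgetting.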